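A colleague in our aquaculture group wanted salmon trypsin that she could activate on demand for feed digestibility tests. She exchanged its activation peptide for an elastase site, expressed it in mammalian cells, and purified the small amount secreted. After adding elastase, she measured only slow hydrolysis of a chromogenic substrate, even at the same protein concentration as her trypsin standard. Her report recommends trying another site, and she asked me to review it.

The report cannot yet blame the site, because the exchange also deleted the acidic propeptide. That loss can reduce both secretion and activity per milligram, and matching protein concentrations does not match the amount of activatable zymogen.

I recommend a construct running from the signal peptide through the complete native propeptide to the same elastase site, followed by mature trypsin and a C-terminal tag. Cleavage must uncover the exact mature N-terminus. She should prepare both versions together and report yield separately from specific activity.

She should then follow each to its plateau alongside an elastase-free control, and divide treated Vmax by untreated Vmax. An immunoblot will show whether the propeptide leaves, and N-terminal sequencing will show where elastase cuts.

Any gut extracts in her tests need attention, because enterokinase can still trigger this construct and other digestive proteases might do so too. The approach rests on just two enzymes with one site in one host, so her own comparison must establish its value for salmon trypsin.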